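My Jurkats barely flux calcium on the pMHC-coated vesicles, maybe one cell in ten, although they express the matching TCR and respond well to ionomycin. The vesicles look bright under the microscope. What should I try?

My first move would be to add His-tagged CD58 or ICAM-1, because pMHC alone often gives Jurkats too little grip. Before changing much, test the cells with anti-CD3 and with peptide-pulsed presenting cells, since ionomycin bypasses the TCR.

1. If both work, improve the contact. Start with 100 to 300 adhesion molecules per µm², let the vesicles settle, and record as the cells land. Work at 37 °C with 1 to 2 mM calcium and 1 mM magnesium, and score only cells touching a vesicle for ten minutes.

2. If anti-CD3 works but pulsed cells don't, suspect weak recognition. Jurkats lack CD8 and often have little CD4, so add the appropriate coreceptor or use a stronger agonist. Check surface TCR pairing with tetramer.

3. If cells grip the vesicles but stay quiet, the pMHC may be bright but inactive. Try a fresh, lightly labeled batch and check folding with a conformation-sensitive antibody. His-tagged coats can also leach in culture medium, so image in HEPES saline with glucose and 0.1% BSA.

4. If anti-CD3 is weak too, thaw an earlier passage or sort for high CD3.

Should the vesicles still fail, put the same proteins on a supported bilayer. Contact is guaranteed there, so a good response tells you the proteins are fine.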